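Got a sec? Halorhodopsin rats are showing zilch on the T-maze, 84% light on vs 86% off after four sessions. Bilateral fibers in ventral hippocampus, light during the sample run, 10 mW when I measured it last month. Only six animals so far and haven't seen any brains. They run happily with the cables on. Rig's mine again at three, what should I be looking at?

Measure the light first, then try covering the whole trial. My leading suspect is the sample-only timing on an easy task, but a month-old power reading takes only five minutes to check.

1. At three, measure each patch cord through a spare implant, flexing the cable and turning the commutator. You want about 10 to 15 mW per side at the tip, at roughly 560 to 590 nm. Clean the ferrules and replace loose sleeves, and check whether last month's reading was before the splitter.

2. Run light from sample through choice on a random half of trials, since the hippocampus can currently recover during the delay. Keep it to about 30 seconds and ramp it down to limit rebound. Any deficit will need an opsin-free control for heating.

3. If that does nothing, lengthen the delay next session to 30 to 60 seconds, lighting both runs, because partial ventral inhibition may spare easy alternation. Cues on the arms can also hide a deficit, though that's less certain for ventral hippocampus. To check, rotate a cross maze unpredictably by 90° or 180° between runs, keeping the start and correct location fixed in the room, with at least four light-off practice sessions first.

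4. If it's still flat, check expression and fiber tips in one rat before adding animals. Allow three to four weeks after injection, and look for tips within about half a millimeter of expressing cells. One fiber reaches only a small part of rat ventral hippocampus, and recording is the direct test of silencing.

Before you go in, plot the six rats separately, since a responder or two could be hiding in that mean.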